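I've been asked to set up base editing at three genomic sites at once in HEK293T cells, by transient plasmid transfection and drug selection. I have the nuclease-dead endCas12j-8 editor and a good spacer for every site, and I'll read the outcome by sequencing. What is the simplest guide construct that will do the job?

My instinct is to separate the guides with tRNAs, since Cas12j needs RuvC to process arrays in vitro and mine is inactivated. But in transfected HEK293T cells this editor edits three sites with just direct repeats between spacers, so I'd be adding bulk without a known need.

One terminal HDV ribozyme is the option if I want editing known to roughly match separate guides. Omitting it might cost something, but editing stays efficient.

I'll clone U6 plus three repeat-spacer units and check it against pooled single guides, holding editor and total guide DNA equal.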